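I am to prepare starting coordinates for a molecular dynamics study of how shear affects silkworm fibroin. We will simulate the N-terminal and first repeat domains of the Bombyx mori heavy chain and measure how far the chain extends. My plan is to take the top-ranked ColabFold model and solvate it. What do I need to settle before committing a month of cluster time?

The extension I measure will depend on the starting fold, and that depends on the alignment. For this fragment, the default MMseqs2 search leaves the repeats nearly empty and AlphaFold2 returns coil. I could spend a month stretching something I had wrongly taken as evidence of disorder.

I will use Jackhmmer, which finds hundreds of times more sequences here and gives a consistent β-solenoid at a pLDDT of about 50. Leaving the repeats unmasked, I will search UniRef90, small BFD and MGnify, merge the hits, and require at least 50% query coverage and 20% identity. After confirming depth across the repeats, I will generate five models with eight ensemble passes, relax them with Amber, and compare topology between independent runs.

Even a recurring solenoid is only a candidate, because the hits may share composition alone. I cannot trust its individual hydrogen bonds, and it needs testing against diffraction, NMR and electron microscopy data for unspun silk. I will start from several Jackhmmer models and report the extensions as conditional on that hypothetical fold.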